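Cell sorting is used to pick strong enzyme secretors from libraries of the fungus *Trichoderma reesei*. Yet variants with improved protein processing can look ordinary as young germlings, probably because processing limits output only once secretion is heavy. They are better sought after about three days of induction.

Similarly, a mould lacking the regulator LaeA still makes certain compounds on rich agar, possibly by another route, but loses them on leaner agar. In both cases, a real genetic difference goes unseen under undemanding conditions.

**Exercise**

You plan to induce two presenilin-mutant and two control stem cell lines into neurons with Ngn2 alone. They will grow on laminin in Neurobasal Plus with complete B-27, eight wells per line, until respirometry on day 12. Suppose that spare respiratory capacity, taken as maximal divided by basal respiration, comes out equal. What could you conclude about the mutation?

**Solution**

The lines meet only one, well-sheltered condition. A weakness that costs nothing until a system is taxed will be underestimated wherever the test spares it that burden.

Complete B-27 corresponds to the rich agar: its vitamin E, glutathione, catalase and superoxide dismutase probably absorb the stress that separates mutant from control. Day 12 neurons resemble the germlings, examined before the difference matters. You could conclude only that no deficit was detected at this age in this medium. Calling the mitochondria unaffected could dismiss a real vulnerability.

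Antioxidant-rich medium can hide the loss of spare capacity, so move every line to 2% B-27 minus antioxidants on day 5 as the primary condition, feeding every three days. Laboratories report mixed results, so check the dependence with parallel wells in complete B-27. Assay on both days 12 and 20, because the deficit can appear by day 12 when miR-9/9* and miR-124 are co-induced, but may take until day 20 with Ngn2 alone.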